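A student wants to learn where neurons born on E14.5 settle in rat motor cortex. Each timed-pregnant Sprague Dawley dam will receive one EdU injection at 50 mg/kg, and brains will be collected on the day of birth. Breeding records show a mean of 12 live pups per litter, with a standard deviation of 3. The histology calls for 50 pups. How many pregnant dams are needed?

Reduce the dose to 25 mg/kg and plan on six pregnant dams. The reasoning follows from how a labeled pup is produced.

EdU enters replicating DNA throughout the embryo. Neurons that then leave the cell cycle retain a bright label, while cells that keep dividing can suffer damage over the following days. EdU is more toxic than BrdU, and one injection above about 25 mg/kg can leave fewer pups at birth. Breeding records contain none of this loss.

The treated mean is therefore m = L × r, where L is the untreated mean and r is the fraction retained. At 10 to 25 mg/kg, r is close to one and neurons still label clearly, which makes dose the first thing to change.

Now add up n independent litters, each with standard deviation s. Their total has mean n × m and standard deviation s × √n. Under a normal approximation, roughly 95% assurance of N pups requires:

n × m − 1.645 × s × √n ≥ N

With m = 12 and s = 3, five dams assure about 49 pups and six assure about 60. If a higher dose halved litters, with s unchanged, you would need twelve. That is only an illustration, since the threshold and size of the loss are uncertain. Keeping 50 mg/kg would require a pilot to measure r, with lost litters entered as zero. Injecting later is no reliable escape.

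Because r is assumed, order in stages. Count the sperm-positive day as E0.5, compare the first live births with the records, and check that this early injection labels deep layers. Improve click detection if the signal is faint, and move toward 10 mg/kg if litters are small but brightly labeled.

This reasoning covers single injections in rats assessed at birth. A full litter does not prove that its neurons are unharmed.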